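Whatever fails to respond waters down a pooled measurement, and whatever responds in reverse eats into it. That connects two things I've been reading. The kinase Akt associates with very few of the cell's TSC1–TSC2 protein complexes. An antibody that retrieves the entire population shows no change in subunit ratio after insulin, whereas retrieving Akt reveals a marked shift in its small share.

The other concerns depleting dendritic cells from inflamed mouse lungs. Conventional subsets decline, but inflammatory ones expand, possibly through recruitment of precursors. The overall count hardly moves, and the loss shows only when the subsets are counted individually.

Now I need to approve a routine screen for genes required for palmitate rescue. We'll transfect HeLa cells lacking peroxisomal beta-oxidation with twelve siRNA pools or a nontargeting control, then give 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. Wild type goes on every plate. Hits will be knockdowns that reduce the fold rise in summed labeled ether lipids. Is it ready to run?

That hit score rests on an aggregate, so any inert portion will compress it. Ether phosphatidylethanolamine (PE) is my equivalent of Akt's share, and ether phosphatidylcholine (PC) is the bystander population. The control rescue will look smaller than it is, leaving less room to detect its loss. If some knockdown lowered PE while raising PC, I could even get the lung's cancellation, though that is speculation. Either way, I risk missing real hits.

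What is known is that palmitate restores these mutants' ether PE synthesis nearly in full, with no change in ether PC. It also markedly suppresses ether PC labeling in wild type, so my plate reference would slip too.

I'll revise the plan before we start. Every condition gets matched wells without heptadecanol for subtraction. We'll normalize PE(O-39:7) to PE(14:0/14:0) and PC(O-37:4) to PC(14:0/14:0), both per milligram of protein, and keep PC as a separate, secondary result. I'll call hits by loss of the palmitate-induced rise in background-subtracted PE(O-39:7), with untreated and supplemented wild type displayed for comparison.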